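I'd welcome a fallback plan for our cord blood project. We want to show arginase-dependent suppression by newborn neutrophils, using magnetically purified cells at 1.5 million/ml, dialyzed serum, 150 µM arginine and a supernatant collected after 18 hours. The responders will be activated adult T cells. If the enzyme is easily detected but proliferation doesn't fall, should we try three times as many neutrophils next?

Raising the dose assumes that everything in the preparation pushes the same way. If cells supply both a quick helper and a slow hindrance, adding cells supplies more of each, and in a young medium the helper may still win. Your 18-hour supernatant could become more stimulatory, costing you scarce cord blood and persuading you that newborn cells cannot suppress.

With ordinary human neutrophil preparations, the length of conditioning decides the direction. A small stimulatory factor appears in minutes, and at 24 hours the boost to T cells grows with neutrophil density, despite abundant arginase. Only at about 48 to 72 hours does arginine depletion prevail. Cord cells may keep a different timetable, so this needs testing.

Change the time first. Keep your density and collect at 30 minutes, 24 hours, 48 hours and 72 hours, measuring arginine in each sample. Set up matching cultures containing 1 mM nor-NOHA from the outset, plus inhibitor-only and arginine-free controls. If a late sample suppresses and its inhibited partner does not, confirm by adding 500 to 1,000 µM arginine, which may lift proliferation above control.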